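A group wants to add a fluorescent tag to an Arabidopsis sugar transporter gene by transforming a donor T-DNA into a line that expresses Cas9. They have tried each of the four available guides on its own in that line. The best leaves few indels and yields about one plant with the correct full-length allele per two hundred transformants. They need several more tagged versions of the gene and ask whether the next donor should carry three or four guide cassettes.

The usual response to scarce knock-ins is to supply more guide, and its flaw is that cutting may not be what limits them. Where one cassette already yields a few percent precise events, further cassettes, identical or different, may add no cutting and can reduce precise yield severalfold. Junction PCR conceals the loss because it also detects imperfect insertions.

Here, however, every guide has been tried alone, and the best yields only about half a percent. There is no efficient single guide to spoil. This is the kind of locus where extra cassettes can help, so the group should go ahead.

First, use the existing indel measurements to rank the guides. About twenty transformants per guide in the working Cas9 line are enough for this purpose.

Second, build a donor with three copies of the best guide or with all four guides. Merely doubling the cassette may achieve nothing. Repeating the same U6 promoter appears acceptable.

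Third, transform the original construct alongside the new one. For a precise rate p, about 3/p transformants give a 95% chance of at least one event. At the present rate, that means 600 plants, and distinguishing two constructs may take more.

Fourth, screen by junction PCR, then amplify the positives with primers outside both homology arms. Record a plant as precise only if it gives the correct full-length allele.

Finally, check whether indel frequency rose, and compare the precise counts using Fisher's exact test. If the larger construct performs better, use that design for the remaining tags.

The evidence on cassette number comes from very few loci, and laboratories report mixed results. The parallel transformation lets the group check the benefit at its own gene.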